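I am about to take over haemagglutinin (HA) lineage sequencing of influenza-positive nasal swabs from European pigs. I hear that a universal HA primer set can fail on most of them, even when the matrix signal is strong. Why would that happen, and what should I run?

Poor primer matching is likeliest, though cycling or primer tails might contribute. Degraded RNA seems unlikely, since most failures yield a longer neuraminidase product.

Whatever the cause, the four lineage-specific pairs of the pan-HA-SIV pool recover roughly two thirds, though few past Cq 30. My default will be that pool, at 5 pmol per primer in 25 µL one-step SuperScript III/Platinum Taq reactions. I'll run 48°C (30 min), 94°C (2 min), 45 cycles of 94°C (30 s), 55°C (30 s) and 68°C (40 s), then 68°C (2 min).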